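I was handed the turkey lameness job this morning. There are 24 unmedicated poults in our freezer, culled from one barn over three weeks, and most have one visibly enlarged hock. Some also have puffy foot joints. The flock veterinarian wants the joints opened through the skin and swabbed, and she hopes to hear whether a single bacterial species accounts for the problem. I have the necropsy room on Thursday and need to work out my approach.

Above all, I must put 70% alcohol on the skin before flaming it. My instinct was just to sear and cut, but these birds have stood in litter, and a moment's heat may not reach between scales or into folds. Whatever multiplied there during thawing could follow my blade inside. Staphylococci would be especially awkward, as they are plausible both as skin residents and as the cause.

I cannot expect even that preparation to give consistently clean samples. I will need a normal-looking joint from the other leg wherever I can find one, taken first so that I do not carry material over from a diseased joint.

The birds will thaw in the refrigerator and stay unopened until the legs are done. For each, I will pick the control and up to two of the worst joints. At every site I will clean off the litter, apply the alcohol and let it dry. With the bottle and wipes on another bench, I will flame for 2–4 seconds and cut with a fresh sterile blade. The swab must miss the cut skin and rub the synovial membrane, then go out in Amies medium on Thursday itself. Afterward I will spread the joint open and write down what I see.

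How will I know it worked? The approach comes from piglets, and even there the evidence is slight. I will start with a few birds and work out mixed cultures over joints sampled, keeping hocks apart from feet and controls apart from affected joints. If the fraction stays high, I will ask about aspirating newly culled poults.

I will name a likely cause only if a recognized pathogen gives moderate or heavy pure growth from damaged joints and appears much less often in controls. A sound-looking hock could still be infected, so I will save tissue for histology on ambiguous birds.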